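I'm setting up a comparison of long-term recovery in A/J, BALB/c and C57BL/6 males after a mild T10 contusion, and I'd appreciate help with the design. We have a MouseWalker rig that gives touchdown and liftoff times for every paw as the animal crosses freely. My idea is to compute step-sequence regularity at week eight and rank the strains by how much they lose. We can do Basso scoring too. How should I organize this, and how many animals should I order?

Choose a separate gait outcome for each strain, and give each strain its own concurrent shams. A/J mice score only around 50% for regularity when uninjured, and their paw placement is already unusual. A mild contusion may add little to either, so your ranking could name A/J the best recoverer even if it is the worst.

1. Assign the candidates. In A/J, use girdle support first and four-paw support second, since weight can be redistributed even when step order was never orderly. In BALB/c, try diagonal support, print position and regularity. In C57BL/6, try print position and hindpaw base of support. Stride length is a weak choice for all three.

2. Derive support from your contact times. Each category is 100 × time on that paw combination / total time analyzed. Girdle means that the two forepaws alone, or the two hindpaws alone, are touching the glass.

3. Run a pilot with shams and injured animals out to week eight. These suggestions rest on limited CatWalk evidence in young adult males and need confirming on your rig. Downgrade any measure on which the shams look injured. Stay near 35 kdyn, because you need plantar stepping and A/J mice often fail to regain it at around 60 kdyn.

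4. Size each group as roughly 16 × (SD/difference)², using your pilot estimates. This gives 80% power at a two-sided α of 0.05. A difference of one SD calls for about 16 mice per group.

5. Average at least three continuous crossings for every animal, and test injury against sham within strain. Keep the tests two-sided, and see whether the effects hold after accounting for speed, which itself alters support.

6. Rank overall recovery using Basso scores, which give you a common scale, and use gait to describe each strain's deficit. If a strain stays impaired in the open field but looks unchanged on the rig, suspect the gait measure.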